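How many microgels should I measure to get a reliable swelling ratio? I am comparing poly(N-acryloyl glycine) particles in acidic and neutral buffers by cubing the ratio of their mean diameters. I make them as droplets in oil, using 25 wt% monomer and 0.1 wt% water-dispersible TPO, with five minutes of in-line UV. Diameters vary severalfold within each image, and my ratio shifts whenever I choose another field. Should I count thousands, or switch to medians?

Your 0.1 wt% water-dispersible TPO is what stands out. Such powder is typically about 95% surfactant, enough at that dose to lower interfacial tension and tip the nozzle into jetting. That would explain the broad sizes, and cubing roughly triples the relative error in your diameter ratio. More counting helps only slowly, and medians leave the spread in place, so I would remake the batch.

Aim for the smallest loading that gels consistently, with 0.001 wt% as your first try. Stir 10 mg of powder into 10 g of water, and put 10 mg of that into each gram of feed. Stay at 25 wt% monomer, near pH 3. Then quadruple your illuminated tubing to get about 20 minutes at the same flows, making sure this is at least ten times the new film gel time.

Check conversion by FTIR, since incomplete curing also distorts swelling. If it is low, extend the exposure before adding initiator.

The surfactant explanation is likely but unproven, so measure about 100 new particles in oil. Once their standard deviation is below 10% of the mean, repeat your buffer comparison.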